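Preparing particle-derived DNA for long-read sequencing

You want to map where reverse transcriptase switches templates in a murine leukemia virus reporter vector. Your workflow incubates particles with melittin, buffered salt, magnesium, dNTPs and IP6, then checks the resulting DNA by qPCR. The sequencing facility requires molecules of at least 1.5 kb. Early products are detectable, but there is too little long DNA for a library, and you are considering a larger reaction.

Long DNA from these permeabilized particles depends on millimolar ribonucleotides as well as dNTPs and IP6. Scaling up would mostly give more short products. Repeat the incubation with neutralized ATP or CTP at a final 6.7 mM, keeping IP6 at 40–80 µM. Stabilizing the cores with GTP, UTP or additional IP6 will not restore full synthesis, so judge success by DNA rather than core recovery. Because other buffers may behave differently, compare supplemented and unsupplemented reactions by long endpoint PCR before making the library.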